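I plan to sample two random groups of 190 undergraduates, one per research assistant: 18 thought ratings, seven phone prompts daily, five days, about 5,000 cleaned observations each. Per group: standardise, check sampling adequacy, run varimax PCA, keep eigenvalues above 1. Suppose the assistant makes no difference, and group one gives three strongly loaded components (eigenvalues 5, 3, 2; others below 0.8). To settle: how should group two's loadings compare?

PCA on standardised ratings works entirely from the correlation matrix. Two random groups from the same population, with no assistant effect, estimate the same matrix, so their components differ only through sampling error. How far that error moves the components depends on its size relative to the gaps between eigenvalues. Varimax then rotates the retained components towards a simple pattern, which is well defined when items load strongly on separate components.

Could group one's three dimensions be an accident of sampling? With 5,000 independent observations, each correlation would have a standard error of roughly 0.014 or less. Repeated prompts from one student are not independent, but even counting only the 190 people gives about 0.07, and the real figure lies between these. In that pessimistic case, pure noise across 18 items would produce a largest eigenvalue of roughly 1.6 to 1.7, and with the full sample about 1.1. Noise cannot plausibly give 5, 3 and 2, which together explain 56% of the variance. The drop from 2 to below 0.8 also separates the retained components clearly from the rest, and a fourth is unlikely to cross 1. Sampling noise is too small to change the structure.

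Group two should therefore give the same three components, with eigenvalues near 5, 3 and 2 and the same items defining each. Loadings should typically agree to within roughly 0.05, with a few differing a little more. Components may appear in a different order after rotation or with all their signs reversed, and neither has any substantive meaning.

To compare them, match the components, align their signs and calculate Tucker's congruence coefficient for each pair. Expect values above 0.95, meaning that both groups describe essentially the same dimensions of thought.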